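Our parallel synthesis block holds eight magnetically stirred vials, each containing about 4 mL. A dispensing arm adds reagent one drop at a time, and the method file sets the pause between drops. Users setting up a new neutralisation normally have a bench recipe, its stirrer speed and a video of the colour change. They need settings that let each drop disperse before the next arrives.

1. Set the tip's height from the liquid surface. Copying rpm alone is insufficient, because falling a few centimetres can mix drops around five to eight times faster, rivalling or beating doubled speed.
2. Run three heights at each of three speeds, because sluggish stirring can erase that gain.
3. Film at least four indicator additions per combination and time 95% mixing, since single timings scatter widely.
4. Save height and speed together, then verify them during repeated dosing. The quoted gain is not established for these vials or for sustained feeding.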